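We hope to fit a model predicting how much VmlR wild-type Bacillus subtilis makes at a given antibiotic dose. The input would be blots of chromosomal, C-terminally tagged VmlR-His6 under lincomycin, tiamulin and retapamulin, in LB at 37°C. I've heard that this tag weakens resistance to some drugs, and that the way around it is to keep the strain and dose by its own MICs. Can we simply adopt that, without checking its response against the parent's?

No, because your model needs the native response, and rescaling doses does not establish that you have it. The effect you heard about is real. The retapamulin MIC drops about eightfold and the lincomycin MIC about fourfold, while tiamulin's holds. The strain remains far more resistant than a knockout and still induces strongly. Yet activity bears on abundance: a little lincomycin yields more inactive VmlR than active VmlR, in all likelihood because the active form eases the ribosome stalling that switches its gene on.

Determine all three MICs in replicate twofold steps, with parent, reporter and knockout in the same run. Record parent/reporter as resistance forfeited and reporter/knockout as resistance kept. For each drug giving an intermediate value, compare parent and reporter transcript induction at a few concentrations that inhibit neither.

Should the curves coincide, keeping the reporter is the sensible opening attempt. Map each drug's window by growth and 30-minute blots, expecting the lincomycin peak near 1–5% of the reporter's MIC, and refer any derived mutants to the reporter. Should they separate, try a new tag and revalidate. Hold off fitting until you have the RNA comparison.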